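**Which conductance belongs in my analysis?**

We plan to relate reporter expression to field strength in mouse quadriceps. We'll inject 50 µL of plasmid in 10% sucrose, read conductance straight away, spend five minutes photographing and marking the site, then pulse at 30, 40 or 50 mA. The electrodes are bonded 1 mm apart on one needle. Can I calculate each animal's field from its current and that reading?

**Best answer**

Most people would worry about variable electrode spacing, but bonding takes care of that. I'd look at the unobserved stretch between your reading and the event it is supposed to describe. Induced changes can fade while nobody is measuring. Blocking protein synthesis, for example, suppresses some gene transcripts at one hour but apparently not at two, probably because stress signals and lost feedback let them catch up.

Here the passing change is low conductance, probably erased by incoming ions and dispersing fluid. Your calculation would use the early value while the muscle experiences the late one, overstating the field roughly twofold.

In mouse muscle, the sucrose effect shrinks by about 40% in a minute and has vanished by five, when conductance may exceed baseline. Correcting the arithmetic won't restore the lost expression, which is about half after just one minute. Move the photography to the end, arm the stimulator first and pulse immediately after injecting. Record the delay, and calculate conductance as delivered current divided by voltage during the treatment pulse itself.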